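Anything that touches a living system in order to measure it may also reset it. A pipette recording from a neuron slowly replaces the cell's fluid. At some synapses this strengthens transmission, perhaps by removing a natural brake on release, so late recordings exaggerate the strength of the intact connection.

A fluorescent sensor for the membrane lipid PI3P occupies the lipid that it reveals. Deprived of it, endosomes stop supplying the central recycling compartment, which disperses even in dimly labelled cells. Neither tool kills the cell, and both give convincing data about a changed one.

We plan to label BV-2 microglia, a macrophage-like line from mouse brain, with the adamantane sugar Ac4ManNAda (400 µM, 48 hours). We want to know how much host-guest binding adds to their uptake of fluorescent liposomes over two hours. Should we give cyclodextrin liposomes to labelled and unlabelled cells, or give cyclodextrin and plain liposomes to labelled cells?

The parts line up as follows.
- The sugar, like the pipette and the sensor, is in prolonged contact with working cells.
- Uptake, like transmission and recycling, depends on the state of those cells.
- Any stimulation by the label would be counted as binding in the first design, inflating the answer.

There is a particular reason to suspect stimulation. In RAW 264.7 macrophages, this labelling raises CD11b without cyclodextrin, and rivals lipopolysaccharide in raising CD86 and F-actin, probably because of adamantane. Whether BV-2 cells follow suit needs testing.

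Take the second design, drawing all wells from one labelled batch, and subtract plain from cyclodextrin liposome uptake. Separately, measure the three markers after vehicle, full reagent, the soluble adamantane amantadine (up to 800 µM) and the untagged sugar ManNAc (fivefold higher). Rises with the reagent and amantadine, but not ManNAc, would implicate the tag.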